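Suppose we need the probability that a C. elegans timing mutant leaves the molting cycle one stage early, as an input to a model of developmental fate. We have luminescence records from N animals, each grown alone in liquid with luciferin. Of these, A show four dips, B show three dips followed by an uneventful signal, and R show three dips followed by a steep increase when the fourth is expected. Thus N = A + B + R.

Light depends on ingested luciferin, and feeding pauses during a molt. An ordinary molt therefore yields a dip. If every molt did so, the early-exit probability would be (B + R)/N.

However, a molt in which the pharyngeal cuticle stays attached can yield an increase instead. Vulval bursting also increases light. It follows that R cannot be equated with either early exits or immediate deaths, and must be divided by anatomy.

Because shedding may fail only in liquid, that anatomy must come from the recorded animals. Stop after the event, recover them alongside normal-trace siblings, and use differential interference contrast microscopy. Let F count those in R with old cuticle attached through the mouth plug. The remaining U = R − F have burst at the vulva or are unresolved.

The F animals attempted a fourth molt, so they did not exit early. The U animals have only minimum counts. The early-exit fraction therefore lies between B/N and (B + U)/N under these culture conditions.

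Measure F directly, because the trace signature is supported only by endpoint microscopy of one double mutant.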